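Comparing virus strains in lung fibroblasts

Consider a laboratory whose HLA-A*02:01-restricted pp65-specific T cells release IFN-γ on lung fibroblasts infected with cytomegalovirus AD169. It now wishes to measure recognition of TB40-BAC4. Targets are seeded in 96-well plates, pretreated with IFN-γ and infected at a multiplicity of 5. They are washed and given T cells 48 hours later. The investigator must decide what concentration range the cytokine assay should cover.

Most investigators would start from the AD169 value and reduce it modestly. The range should instead extend to background, since recognition can disappear under these conditions, notwithstanding pretreatment and the lack of US2, US3 and US6. The apparent tolerance of US11 is probably owed to AD169's unusually large pp65 dose. Use undiluted test supernatants, and include uninfected, peptide-loaded and AD169 wells. Outcomes are inconsistent between laboratories, and other formats, such as adding engineered T cells at infection, can reveal pp65 responses. Establish locally how timing, inoculum and effector choice each affect the signal.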